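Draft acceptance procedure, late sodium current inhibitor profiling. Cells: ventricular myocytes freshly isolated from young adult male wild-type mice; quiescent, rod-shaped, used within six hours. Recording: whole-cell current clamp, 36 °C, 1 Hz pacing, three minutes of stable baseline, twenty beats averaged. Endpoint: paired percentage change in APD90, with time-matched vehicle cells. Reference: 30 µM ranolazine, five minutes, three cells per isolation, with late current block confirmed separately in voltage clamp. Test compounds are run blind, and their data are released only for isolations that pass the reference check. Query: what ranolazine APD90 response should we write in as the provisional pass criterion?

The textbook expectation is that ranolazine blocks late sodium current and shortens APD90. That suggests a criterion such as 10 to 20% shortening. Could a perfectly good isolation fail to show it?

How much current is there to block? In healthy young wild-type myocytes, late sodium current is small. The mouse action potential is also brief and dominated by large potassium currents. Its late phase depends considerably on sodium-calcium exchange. Does that mean I should expect little change? Only if late sodium current is all the drug touches, and the shortening criterion quietly assumes the same thing. At 30 µM that is doubtful. Ranolazine's familiar block of IKr matters little in adult mice, but excluding one extra target does not exclude others. Any inhibition of the outward currents that mice rely on would push toward prolongation.

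Can I work out which effect wins? No, that part had to be measured, and the evidence so far is limited. At this concentration, with 1 Hz pacing near 36 °C, ranolazine prolongs APD90 in healthy mouse ventricular myocytes while still blocking late current. The more selective eleclazine, at 10 µM, shortens it even in wild-type cells. That suggests the small late current does contribute, and that some unidentified action of ranolazine outweighs its removal.

What would a shortening requirement do, then? It would withhold data from sound isolations for giving the normal response.

I would write the provisional pass criterion as a paired increase in APD90 beyond time-matched vehicle drift, with late current block confirmed in voltage clamp. How large an increase? I have good grounds only for the direction, so set the numerical limits from pilot isolations on your own rig. State in the procedure that this expectation applies to mouse cells at this concentration and pacing rate.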